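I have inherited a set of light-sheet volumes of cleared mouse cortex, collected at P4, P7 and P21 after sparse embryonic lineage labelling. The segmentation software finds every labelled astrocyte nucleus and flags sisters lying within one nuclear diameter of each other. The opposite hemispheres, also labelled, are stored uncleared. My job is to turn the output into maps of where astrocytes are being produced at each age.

I cannot treat those flags as births. Older sisters disperse less and many seem to stay adjacent, so I expect about 20% of cells to be flagged at every age, including P21, when division is nearly absent. Imaging intact volumes improves my distances but says nothing about a pair's age, and my map would show production where it has already ceased. I will section the stored hemispheres, stain for Ki67 and map the positive fraction of labelled astrocytes by depth. The software's output will be captioned as sister arrangement.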